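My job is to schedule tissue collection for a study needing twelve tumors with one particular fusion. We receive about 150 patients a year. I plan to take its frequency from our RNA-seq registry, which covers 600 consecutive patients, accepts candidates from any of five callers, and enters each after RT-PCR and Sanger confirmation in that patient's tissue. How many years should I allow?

This frequency draws on several detectors, any one of which can nominate a case. Such counts can balloon when one detector contributes many false reports. In a raw fusion table, that makes a rare driver look common, and here it would make my schedule far too short.

But the false reports have to reach the count. Every registry entry has been confirmed in the patient's own tissue, so a noisy caller can waste bench time without adding carriers. Requiring agreement before counting, as I would for raw calls, could only discard proven cases.

I'll use the registry frequency as it stands. Multiplying it by 150 gives the expected carriers per year, and twelve divided by that gives the duration. At 4%, for example, I'd expect two years, plus a margin for chance and refusals.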